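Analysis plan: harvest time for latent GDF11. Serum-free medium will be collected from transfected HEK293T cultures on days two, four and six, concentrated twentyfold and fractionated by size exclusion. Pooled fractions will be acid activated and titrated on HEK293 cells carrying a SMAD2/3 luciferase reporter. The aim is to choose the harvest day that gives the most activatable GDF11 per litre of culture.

The primary outcome will be activity blocked by the selective GDF8/GDF11 antagonist GASP1. Total signal could favour the wrong day, because acid may also activate co-purified host proteins, which would be equally silent beforehand and equally dose-dependent afterward.

Each harvest will have an empty-vector mock matched for volume, concentration factor and fractions. Samples, mocks and buffer will spend one hour at pH 2.5 before neutralization, with untreated aliquots retained. All will be assayed below saturation, with and without 100 nM GASP1, which must silence a comparable dose of standard.

Because the mature GDF11 curve is nonlinear, responses will be converted first:

Specific activity = (equivalents without GASP1 − equivalents with GASP1) × dilution factor.

We will accept estimates when dilutions agree, standard spiked into activated mock is recovered, and resistant signal resembles that mock. Harvests dominated by background will be purified further.

Reporter cells transfected a day earlier with the protease TLL2 will provide acid-free confirmation, alongside mock, GASP1 and no-TLL2 controls. Harvests will be ranked by GASP1-sensitive GDF11 equivalents per starting litre.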